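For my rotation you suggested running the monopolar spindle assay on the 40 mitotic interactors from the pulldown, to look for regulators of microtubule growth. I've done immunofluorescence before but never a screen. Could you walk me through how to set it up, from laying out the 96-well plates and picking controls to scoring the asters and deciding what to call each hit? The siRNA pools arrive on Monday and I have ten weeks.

Spend two weeks getting the controls to separate, three screening in triplicate, and five validating. Use the inner 60 wells of imaging plates, with PBS around the edge. Each plate takes all 40 pools, eight non-targeting wells, four mock, four positive controls (ideally a knockdown already known to give lopsided asters in our line) and four PLK1 wells to check transfection. Shuffle positions between repeats.

Start by reverse transfecting about 4,000 cells per well with 10 to 20 nM siRNA. At 48 hours, add 100 µM monastrol for four hours, fix, and stain tubulin, pericentrin and DNA. Pipette gently, because mitotic cells wash off easily.

Take short z-stacks at 40x and score 100 monopolar cells per well, blinded. Measure the offset between the pole and the centre of the chromosomes, setting your asymmetry cutoff from the pilot. Shortlist pools that sit three robust standard deviations from the negatives in at least two repeats, then confirm with two individual siRNAs.

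Call these "aster asymmetry hits", since shape alone doesn't tell you whether growth changed, or in which direction. Rescue by 0.2 to 2 nM taxol upgrades a hit to "involved in microtubule dynamics, direction undetermined", because losing either a promoter or an inhibitor of assembly may give that pattern. This may not hold in every line, so check your hits by spindle regrowth after an hour on ice, where slower recovery suggests a promoter. Save "growth regulator" for those with altered EB3 comet speed, and book live imaging now for your best five. Record tiny asters and abnormal centrosomes separately, as slower growth may also hide among the former.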